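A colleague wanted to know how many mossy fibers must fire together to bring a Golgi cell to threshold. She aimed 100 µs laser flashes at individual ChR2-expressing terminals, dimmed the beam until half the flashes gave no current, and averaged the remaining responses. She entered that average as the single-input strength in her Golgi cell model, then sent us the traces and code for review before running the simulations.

The model could overestimate the number of fibers needed two- to threefold. Dim flashes on terminals can produce delayed, erratically timed, miniature-sized successes, roughly 40% of the unitary current, so dropping failures does not rescue the average.

Before simulating, record new terminals, relying on a small spot for isolation. At each, raise the energy until success amplitude and failure rate both level off and timing tightens. Give the model the amplitude at the start of that plateau. Not every lab finds this effect, and these curves will show whether your preparation has it.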